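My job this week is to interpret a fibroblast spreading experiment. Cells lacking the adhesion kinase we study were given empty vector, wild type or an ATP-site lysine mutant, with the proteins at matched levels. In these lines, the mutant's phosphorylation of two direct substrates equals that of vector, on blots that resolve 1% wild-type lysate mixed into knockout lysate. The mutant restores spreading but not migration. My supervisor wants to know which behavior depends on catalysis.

A lysine mutant with a split result makes me think of LKB1 K78I. That allele is called kinase-dead but reportedly keeps about 10% activity, and it can restore transcription and anti-PD-1 sensitivity while appearing null for tumor growth. There, rescue suggests that little activity is needed, and testing independence takes an inactive allele such as D194A, whose expression profile resembles the knockout.

That problem requires residual activity, though. Our mutant has already been measured in these very cells, against two substrates, with enough sensitivity to catch a much smaller leak. I can treat it as inactive and read the experiment in the normal way.

First, I will put the expression and phosphorylation blots in the figure, including the lysate dilutions, so that readers can see the basis for calling it inactive.

Second, I will confirm that wild type clearly differs from vector for both spread area and migration speed. Without that gap, a rescue score would mostly reflect noise.

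Third, I will calculate (mutant − vector)/(wild type − vector) for each behavior, with uncertainty across independent experiments. A value near one means full rescue, and a value near zero means none.

Fourth, I will interpret the two scores separately. Restored spreading supports a kinase-independent function. Failure to restore migration suggests that migration needs catalysis.

Fifth, as with any failed rescue, I will check that the mutant reaches adhesions and binds its usual partners, because a structural defect could also impair migration. If a constitutively active substrate is available, rescue of migration in the knockout would add support.

I do not need to build another mutant. I will tell my supervisor that spreading appears independent of kinase activity and that migration appears to require it, subject to the routine localization and binding check.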